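Ninety minutes is a sensible allowance for the channel blocker ZD7288 to act in a thick spinal slice at room temperature, probably partly because deep cells are hard to reach. The brief exposures used for thinner, warmer slices make sensitive neurons appear resistant. Any endpoint imported from a speedier preparation can disguise lateness as inability.

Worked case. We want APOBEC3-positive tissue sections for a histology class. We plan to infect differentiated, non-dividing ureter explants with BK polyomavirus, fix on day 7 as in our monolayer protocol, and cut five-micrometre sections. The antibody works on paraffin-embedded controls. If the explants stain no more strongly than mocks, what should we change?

This endpoint is also imported, and may fall before the response begins. The monolayer stands where the thin slice did, and we might discard explants as a source when they only needed longer. Penetration need not be involved, as the lag here probably comes from late interferon signalling.

Intact urothelium displays APOBEC3 once infection turns cytopathic. Adding one week is not enough, because tissue at day 14 can be rich in viral antigen and still nearly negative. Fix the next explants and mocks at about day 21. Cut several levels, co-stain for the viral protein VP1, and select sections in which infected cells are being extruded, since their virus-negative neighbours carry most of the APOBEC3.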